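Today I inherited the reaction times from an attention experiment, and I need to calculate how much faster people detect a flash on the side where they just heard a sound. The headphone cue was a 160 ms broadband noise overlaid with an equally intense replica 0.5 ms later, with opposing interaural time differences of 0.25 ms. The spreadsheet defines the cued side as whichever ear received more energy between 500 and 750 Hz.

The delay is twice the interaural difference, so interference makes the stronger ear alternate across frequency. The spreadsheet's band favors the replica, but listeners should mostly hear the leading side, plausibly because they emphasize timing during within-band envelope rises throughout the overlap. Had the delay equaled the interaural difference, level cues would have agreed and pulled toward the replica. As coded, my attention benefit could have the wrong sign. I will confirm the alternation in full-band spectra, collect a few side judgments, and recode the leading side as cued before comparing reaction times.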